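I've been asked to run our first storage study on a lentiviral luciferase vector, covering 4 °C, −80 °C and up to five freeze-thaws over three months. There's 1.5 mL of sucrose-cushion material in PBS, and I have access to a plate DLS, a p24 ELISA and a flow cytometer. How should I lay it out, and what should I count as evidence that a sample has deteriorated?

Make functional titer your main readout, since p24 and size can hold steady while infectivity falls. Unless the vector carries a fluorescent marker, flow will need intracellular luciferase staining. A luminometer is easier if you can borrow one, using dilutions in the linear range.

I'd make 36 aliquots of 40 µL in low-binding tubes:

- Assay three immediately as the baseline, noting any previous freezing.
- Hold twelve at 4 °C, testing pairs on days 1, 3, 7, 14, 30 and 90.
- Hold six at −80 °C, testing pairs on days 7, 30 and 90.
- Give pairs one, two, three or five freeze-thaws, thawing identically, and assay all eight together.
- Keep seven at −80 °C as assay references and spares.

Budget 10 µL for titer, 5 for p24 and 20 for diluted DLS in a sealed plate. Keep cell number, timing and each assay's diluent constant, since serum, pH and calcium affect clustering, which can shift all three readouts. Include a reference in every run. Judge −80 °C storage against baseline too, because the references age alongside it.

Define deterioration beforehand as a titer loss of at least twofold in both tubes, provided that exceeds your assay scatter. With little serum protein left to disperse it, VSV-G vector in PBS may already show 400 to 500 nm clusters on day zero and still be active. A reproducible size increase above about 20% from baseline supports further aggregation, but isn't deterioration by itself. Falling titer with steady p24 suggests inactivation, while both falling suggests adsorption, clustering or settling. Expect losses at 4 °C within days to weeks, so protect those early time points.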